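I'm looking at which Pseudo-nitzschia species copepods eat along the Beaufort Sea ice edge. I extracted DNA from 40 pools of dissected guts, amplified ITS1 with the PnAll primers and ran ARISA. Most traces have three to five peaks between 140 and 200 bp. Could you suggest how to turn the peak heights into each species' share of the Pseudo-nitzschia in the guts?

Identify the peaks before dividing by anything. PnAll also amplifies Fragilariopsis oceanica, a common Arctic diatom your copepods may have eaten, and its 190 bp product falls inside your window. Calibrate sizes against sequenced products, then divide each confirmed Pseudo-nitzschia height by the sum of confirmed Pseudo-nitzschia heights only. Using all peaks would halve every share wherever Fragilariopsis supplies half the signal. Report 190 bp and unidentified peaks separately, since the latter may represent other polar genera. Sequence any unknown whose inclusion changes your conclusion about diet.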